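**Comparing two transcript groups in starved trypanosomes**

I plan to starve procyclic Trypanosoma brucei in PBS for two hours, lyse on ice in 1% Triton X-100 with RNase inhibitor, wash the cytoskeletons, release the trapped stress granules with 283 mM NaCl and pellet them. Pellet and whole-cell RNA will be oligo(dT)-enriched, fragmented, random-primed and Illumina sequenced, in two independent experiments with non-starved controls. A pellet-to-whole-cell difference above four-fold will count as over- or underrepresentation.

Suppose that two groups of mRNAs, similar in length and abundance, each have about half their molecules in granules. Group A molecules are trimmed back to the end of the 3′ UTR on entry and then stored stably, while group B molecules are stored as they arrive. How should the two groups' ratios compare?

On the face of it, the ratios should match. Both groups have half their molecules in granules, they are similar in length and abundance, and dividing pellet by whole-cell RNA should cancel most transcript-specific biases.

That cancellation requires a molecule to be equally detectable inside and outside a granule. Trimming back to the end of the 3′ UTR removes the poly(A) tail, which is what oligo(dT) captures. Random priming cannot recover these molecules, because they have already been discarded by that step. If trimming removed only part of the tail, or affected just a few molecules, the bias might be modest. Here it removes the whole tail from every stored group A molecule.

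Imagine 100 molecules of each group. For B, you can capture 50 in the pellet and 100 in the whole-cell sample. For A, you can capture almost none in the pellet and only the 50 free molecules in the whole-cell sample. Before library normalisation, the ratios are therefore about 0.5 for B and close to zero for A. The exact value for A will depend on contaminating cytosolic mRNA and any capture through internal A-rich stretches. Normalisation rescales both ratios together, so the gap remains. Repeating the experiment will reproduce it, and the non-starved controls may make it look as though A is also partly degraded during starvation.

To measure localisation, prepare both pellet and whole-cell libraries by rRNA depletion, using probes suited to trypanosomes, followed by random priming. Comparing these with oligo(dT) libraries from the same RNA would also point to the transcripts that lose their tails.

With the protocol as written, group A's ratio will be far below group B's, and A will probably cross your four-fold threshold and be wrongly classed as excluded from granules, although it is stored there just as efficiently.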